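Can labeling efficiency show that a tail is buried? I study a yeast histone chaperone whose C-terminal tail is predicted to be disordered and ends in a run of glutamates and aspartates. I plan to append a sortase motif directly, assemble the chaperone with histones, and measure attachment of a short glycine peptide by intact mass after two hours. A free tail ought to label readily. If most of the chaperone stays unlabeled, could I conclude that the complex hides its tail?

Measure ligation of the chaperone alone before interpreting anything about the complex. Your argument requires the exposed tail to react quickly, and disorder does not guarantee that. The disordered 35-residue acidic segment of villin 4, with the motif directly attached, has not finished ligating after four hours, probably because of the acidity beside the motif. Whether your yeast tail shares that behavior needs checking, since it would give you low labeling without any burial.

1. Set up the free chaperone with your real peptide at its planned concentration. Match the enzyme, buffer and temperature to those intended for the complex.

2. Quench portions at 30 minutes and four hours, as well as at your two-hour point. From each intact spectrum, estimate the ligated share of the total chaperone.

3. If the free protein converts well, keep the construct. You have a usable baseline against which to look for protection.

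4. If it converts poorly, the first thing to try is a spacer ahead of the motif. In the villin fusion, one glycine yields more than 90% product within four hours, and a pair of G4S repeats yields full conversion within 30 minutes. Those figures are for SrtA7M and a 200-fold excess of triglycine at room temperature. Begin with one glycine, since you want the motif close to the native tail that it reports on.

5. Run the spaced and direct versions together, without histones. A faster reaction points to the junction. No improvement even with the longer linker sends you to the enzyme, peptide or conditions.

6. Take a construct that labels well when free, confirm that it still binds histones, and compare free and bound samples over the same time course.

Argue for reduced access in the complex only if that same construct labels readily alone and clearly more slowly with histones.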